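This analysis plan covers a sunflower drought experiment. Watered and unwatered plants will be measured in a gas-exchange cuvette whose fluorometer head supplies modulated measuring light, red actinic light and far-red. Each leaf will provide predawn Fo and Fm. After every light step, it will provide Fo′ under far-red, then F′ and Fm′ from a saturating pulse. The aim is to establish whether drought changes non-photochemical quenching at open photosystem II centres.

Integrated far-red can intensify the measuring beam, raising Fo′ and masking quenching. Whether this head does so is unknown, so we will measure an inert fluorescent standard at working settings and divide all far-red readings by its on/off signal ratio. After photosystem I subtraction, open-centre quenching will be (Fo/Fo′ − 1) × Fm/Fo.

For verification, we will regress Fm/F′ − 1 on Fm/Fm′ − 1 within leaves, using only reopened centres. These readings are nearly simultaneous, and their slope should reproduce the directly calculated open-to-closed ratio.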